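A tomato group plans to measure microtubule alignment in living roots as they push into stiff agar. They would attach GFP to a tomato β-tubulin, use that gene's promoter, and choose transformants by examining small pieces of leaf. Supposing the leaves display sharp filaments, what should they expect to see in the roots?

Predicting sharp root filaments would mistake success in one tissue for success throughout the plant. Filament contrast requires tagged tubulin to enter the polymer, and incorporation can vary between tissues. In Arabidopsis, native-promoter GFP-TUB4 labels shoot arrays yet stays cytosolic in roots. For tomato, diffuse roots are therefore a risk to check. The T166A substitution fixes that Arabidopsis reporter, but cannot be assumed to transfer.

It follows that the group should select lines by root imaging. If roots glow diffusely, they should immunostain siblings, taking intact arrays as a sign of poor reporter incorporation.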